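Skimming, I would have taken the blank MYO7A stain in inner ear cultures given high-dose cisplatin to mean that the hair cells had died. They are nearly all still there. The drug probably stops them making the marker, and their actin bundles and nuclei reveal them.

In injured zebrafish retina, many apparent macrophages lack their usual reporter, possibly because activation turns it down. A general white cell stain finds them. The mechanisms may differ, but in each case the solution is a second way of recognising the cell.

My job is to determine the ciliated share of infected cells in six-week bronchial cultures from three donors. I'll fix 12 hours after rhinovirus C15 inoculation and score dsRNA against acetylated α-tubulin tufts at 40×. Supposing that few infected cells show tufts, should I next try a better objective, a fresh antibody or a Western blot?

All three options interrogate the same marker, and injured cells may simply have stopped displaying it. My tuft is their MYO7A or reporter, so I could wrongly conclude that the virus prefers non-ciliated cells. Unlike MYO7A, though, the tubulin can redistribute with little change in its total. A blot could look normal, and sharper images wouldn't restore the tufts.

What I need is FOXJ1, the ciliated-lineage transcription factor, which can persist at 12 hours in infected cells that have lost apical tubulin. I'll assign identity from it and log tufts separately, using isotype-specific secondaries for my mouse dsRNA and FOXJ1 antibodies. Other labs' results are mixed, so I'll calculate the share both ways and check whether tuftless FOXJ1-positive cells are rarer in matched mocks.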